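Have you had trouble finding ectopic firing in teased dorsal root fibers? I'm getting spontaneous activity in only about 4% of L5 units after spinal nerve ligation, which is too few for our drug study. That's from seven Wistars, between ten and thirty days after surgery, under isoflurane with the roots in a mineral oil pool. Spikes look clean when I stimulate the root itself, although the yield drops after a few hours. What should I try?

My best bet is that you're recording too late, possibly from a cool ganglion as well. Ectopic firing is mostly in A fibers, peaks in the first few days, and declines over the following weeks. Clean spikes from root stimulation say little about the ganglion and injured nerve, where it starts.

I'd work in this order:

1. Measure the temperature beside the ganglion. Oil pools can sit several degrees below rectal temperature, suppressing A-fiber discharge. Hold it at 36 to 37°C and see whether silent filaments start firing.
2. Record three or four rats at two to five days after ligation. A much higher yield than in warmed, later preparations points to timing.
3. Protect the ganglion's circulation, since your falling yield suggests deterioration. Spare its vessels, give fluids, keep mean pressure above 80 mmHg, and sample early.
4. Use the lowest isoflurane concentration that maintains surgical anesthesia, or pilot terminal urethane at 1.2 to 1.5 g/kg.

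Make sure filaments are cut centrally and remain connected to the ganglion, and count units by stimulating the spinal nerve proximal to the ligature. Avoid freeing or trimming the stump when placing that electrode. By two weeks, L5 can regrow around the ligature as a translucent strand that may supply much of the firing. Listen for two minutes before stimulating to catch slow units.

If early, warm preparations stay quiet, try Sprague-Dawleys. If the study needs the later window, screen thicker filaments and split only active ones, collecting ten minutes of stable baseline before dosing.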